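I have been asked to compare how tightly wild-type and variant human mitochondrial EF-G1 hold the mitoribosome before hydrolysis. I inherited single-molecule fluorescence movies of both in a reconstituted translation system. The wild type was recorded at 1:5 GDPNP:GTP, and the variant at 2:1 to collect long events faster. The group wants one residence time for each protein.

Measure both proteins at the same three ratios, holding total nucleotide constant and including GTP-only controls. I need this because a bound factor might trade GDPNP for GTP, hydrolyze it and leave. Extra analog would compete with that rescue, making the variant look severalfold stickier through the mixture alone. The evidence is indirect and comes from bacterial EF-G, so I must check it here.

I will fit each condition's slow fraction and bleaching-corrected slow lifetime independently. A flat lifetime fits intrinsic release. A climbing one supports exchange, and I can then compare the proteins only at matched ratios.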